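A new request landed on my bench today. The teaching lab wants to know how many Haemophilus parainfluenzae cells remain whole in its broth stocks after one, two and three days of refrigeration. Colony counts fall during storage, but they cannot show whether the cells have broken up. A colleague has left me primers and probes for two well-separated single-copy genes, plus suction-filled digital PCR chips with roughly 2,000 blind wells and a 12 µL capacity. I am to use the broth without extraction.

Two-color wells arise when a cell carries both genes into one compartment, while broken DNA mostly produces one-color wells. So the chip records the state of the sample at the moment it is divided. Anything I break beforehand will be blamed on the refrigerator.

That makes me wary of stirring cells into master mix. Gonococci can lyse in it, and my aging cells might too. Speed would merely reduce their time at risk. I don't know this organism's sensitivity, so I'll trap the cells before adding reagents and test premixing separately.

1. I'll check that a second fill doesn't flush the wells, and use control DNA to confirm that my medium permits amplification.
2. I'll dilute the stock in that medium, freshly made, aiming for 0.1 cells per well. Colony counts may understate whole cells, so I'll try several dilutions.
3. I'll pull 2.5 µL of suspension into the chip by itself.
4. Only then will I add 8 µL of assay mix containing 5 µL of 2x master mix. A cell that bursts now leaves both genes in place.
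5. I'll close the wells with oil right away and cycle with an opening 10 minutes at 95°C.
6. From the fractions negative for gene A (qA), gene B (qB) and both (q0), I'll get coincidence-corrected occupancy as ln[q0/(qA × qB)]. Concentration is occupancy times wells times dilution, divided by the suspension volume those wells received.

Fresh culture should track plate counts across dilutions. On each storage day, I'll also spin an aliquot at 1,000 × g for 15 minutes and run the supernatant. Its singles should roughly match the suspension's, and a surplus in the suspension would suggest I am breaking cells. Many supernatant doubles could mean unpelleted cells or long fragments. A premixed aliquot each day will show whether storage changes reagent tolerance.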